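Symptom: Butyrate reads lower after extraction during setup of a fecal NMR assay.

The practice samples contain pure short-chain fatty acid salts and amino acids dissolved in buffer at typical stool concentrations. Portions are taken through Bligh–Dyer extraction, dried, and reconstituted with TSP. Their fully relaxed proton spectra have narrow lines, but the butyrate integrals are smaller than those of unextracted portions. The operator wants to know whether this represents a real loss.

Treat the decrease as a real loss once dilution is accounted for. Extracts of actual stool can carry broad background at 1–5 ppm, probably from macromolecules, which inflates integrals and calls for ultrafiltration or baseline subtraction. These practice samples contain only pure small molecules, so ordinary integration applies.

Convert the TSP-referenced integrals to amounts, then calculate percentage recovery as 100 × extracted amount/unextracted amount. Partitioning and drying are the likely causes. Check how completely the aqueous layer is collected, and check its pH before drying, because free butyric acid is volatile.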